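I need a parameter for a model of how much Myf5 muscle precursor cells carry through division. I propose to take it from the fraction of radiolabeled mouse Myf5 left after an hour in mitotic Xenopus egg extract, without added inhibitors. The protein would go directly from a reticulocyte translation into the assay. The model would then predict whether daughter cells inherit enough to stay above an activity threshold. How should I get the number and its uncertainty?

Your largest concern is a shift that replicate error bars will miss. In mitotic Xenopus extract, more reticulocyte-translated Myf5 survives when it is added untreated than when it is first treated with phosphatase. Using only untreated protein would push your model toward greater inheritance.

Obtain three estimates from one translation. Leave one portion untreated, collapse another to its fastest band with agarose-bound alkaline phosphatase for 30 minutes at 37°C, and incubate a third identically with plain beads. Desalt them all into 20 mM Tris-HCl, pH 7.5. Mix 2 µL of each with 18 µL of the same extract at 25°C and sample through an hour. The surviving fraction is the sum of all Myf5 bands divided by the sum at time zero. Repeat with fresh lysate and extract, and assess the enzyme's effect against the plain beads.

It is an open question which preparation better represents cells, so run the model separately with treated and untreated values. If both fall on the same side of the threshold, report that prediction. If they straddle it, report both and measure survival in cells before choosing.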